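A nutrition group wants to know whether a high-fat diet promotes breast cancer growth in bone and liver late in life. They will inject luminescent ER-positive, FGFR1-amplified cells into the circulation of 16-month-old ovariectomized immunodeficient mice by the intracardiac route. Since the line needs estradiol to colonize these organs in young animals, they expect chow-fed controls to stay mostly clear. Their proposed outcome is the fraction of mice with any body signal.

A quick power calculation would put control incidence near zero when it could be near one, leaving this outcome unable to reveal a diet effect.

Let b be the probability of extracranial outgrowth on chow. Diet can raise incidence by at most 1 − b. The group took b from young mice, but b belongs to the cells and host together. Aged hosts can sustain ER-positive metastases in body and brain without estradiol or ovaries. As b approaches one, the possible increase vanishes.

Therefore, estimate b in a pilot of aged, ovariectomized, chow-fed mice, since the evidence covers few lines. If it is high, compare the slopes of log body signal over time instead. Measure the head separately, identify involved organs ex vivo, and set systemic humane endpoints for both diets.

Only a fraction s survives, so with b measured among survivors, k affected survivors require k/(s × b) mice per arm. Initially allow for losing about a third. Growth in controls would not prove complete estrogen independence, because non-ovarian sources remain.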